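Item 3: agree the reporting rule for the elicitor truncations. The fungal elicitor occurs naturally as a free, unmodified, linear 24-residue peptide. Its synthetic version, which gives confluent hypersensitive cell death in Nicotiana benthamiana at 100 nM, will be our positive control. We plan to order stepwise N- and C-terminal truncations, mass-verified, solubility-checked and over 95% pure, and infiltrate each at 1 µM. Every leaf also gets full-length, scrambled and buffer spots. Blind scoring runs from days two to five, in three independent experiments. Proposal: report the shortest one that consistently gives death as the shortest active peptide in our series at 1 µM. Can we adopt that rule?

Each infiltrated spot reports whether tissue dies after receiving a particular peptide at 1 µM. The proposed statement is that this peptide is the shortest active one among those tested at that concentration. Getting from one to the other requires that the peptide caused the death and that shorter candidates had a fair chance to do so.

Could death come from wounding, solvent or a generic effect of peptide? Buffer and scrambled spots on the same leaf address those explanations. A toxic synthesis contaminant is conceivable, but with purity above 95% and only micromolar dosing it is an unlikely cause. Blind scoring and three independent experiments protect against generous readings and one unusually reactive batch of plants.

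Could an active truncation be missed? Mass and solubility checks remove the main concerns about receiving the wrong material or failing to dissolve it. The full-length spot exposes an unresponsive leaf, and scoring through day five allows for slower responses. Nor is synthesis omitting some essential natural feature, since the elicitor is free, linear and unmodified, and its synthetic version already works at a tenth of the test concentration.

What remains unknown about a negative? A shorter peptide might bind its receptor weakly, degrade faster in the apoplast, or trigger defenses without killing cells. It might also kill at a higher dose. These possibilities would undermine a claim to have found the minimal recognition motif, but the rule concerns cell death at one stated concentration, and it holds whichever explanation applies. Likewise, a positive could be less potent than the parent, but equal potency is not being claimed, so dose curves are unnecessary here.

Might an untested peptide, trimmed from both ends, be shorter still? It might, and the words "in our series" already allow for that. Ordering more peptides would answer a broader question than the one on the agenda.

The wording stays within what the leaves can show, and the controls support each step. Adopt the rule as proposed.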